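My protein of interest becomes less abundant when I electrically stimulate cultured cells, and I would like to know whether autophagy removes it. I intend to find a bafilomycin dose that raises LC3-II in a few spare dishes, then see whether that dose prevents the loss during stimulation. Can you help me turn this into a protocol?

Include stimulation in the pilot itself. It can largely cancel bafilomycin's LC3-II buildup, so a dose that works in spare dishes may mislead you. This is not widely replicated, so test your own system.

Prepare vehicle with sham, drug with sham, drug with stimulation, and preferably vehicle with stimulation. Keep the drug on and harvest immediately when stimulation ends, before markers can recover. Normalized LC3-II should rise with the drug and stay comparably elevated under stimulation. If it falls toward vehicle levels, continued protein loss cannot be called autophagy-independent.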